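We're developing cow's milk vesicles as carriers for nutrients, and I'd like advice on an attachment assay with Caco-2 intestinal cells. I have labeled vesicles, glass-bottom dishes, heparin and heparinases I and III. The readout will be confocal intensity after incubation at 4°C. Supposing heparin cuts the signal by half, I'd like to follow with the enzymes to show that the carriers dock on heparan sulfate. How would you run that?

Run it so that either an increase or a decrease would be measurable. Heparin can block attachment even when heparan sulfate (HS) isn't the docking site. For vesicles from uninfected Hs27 fibroblasts on Hs27 cells at 4°C, heparin partly inhibits binding, whereas digesting HS from the cells or from the vesicles lifts it about 2- to 2.5-fold. That increase isn't established for milk vesicles on Caco-2 cells, and different labs get different answers, with HS aiding attachment in some systems. Here is how to check yours.

1. Set up matched dishes for enzyme and mock treatment, including spares for staining. Handle them identically apart from the enzymes.
2. Digest the cells. A recipe that works on Hs27 cells is 1.2 milliunits/mL heparinase I plus 0.6 milliunits/mL heparinase III for one hour at 37°C. Try it on Caco-2, and immunostain the spares to confirm HS loss before relying on it.
3. Chill the dishes and add the same vesicle dose to each at 4°C. The Hs27 conditions, 5 × 10^10 vesicles/mL for one hour, give you a starting point.
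4. Wash away unbound vesicles and fix.
5. Take the most trouble over the detector. Inspect both treatments, then set the gain so that whichever is brighter stays below saturation. You want space for a signal several times the control, while still being able to read one well below it. With controls near the top of the scale, a doubling could register as a slight change and you might decide HS hardly matters.
6. Collect paired repeats without altering the settings, and express each digested dish's intensity per cell relative to its mock partner.

A reproducible fall would support a role for HS in helping your carriers attach, while a rise would argue against the simple docking model. Let that comparison decide what you claim about docking, and describe the heparin result as inhibition by heparin.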